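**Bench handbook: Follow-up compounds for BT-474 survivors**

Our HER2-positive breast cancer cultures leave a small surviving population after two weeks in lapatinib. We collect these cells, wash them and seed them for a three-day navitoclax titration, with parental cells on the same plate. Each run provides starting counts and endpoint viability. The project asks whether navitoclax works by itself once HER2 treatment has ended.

The customary approach is to dose the morning after washing and call the result single-agent activity. However, HER2 may still be inhibited in fresh medium, making this an unrecognised combination. Recovery times are poorly established in persisters, so check ours directly.

1. Blot phosphorylated and total HER2 at dosing, at readout and 0, 1, 3, 7 and 15 days after washing. Use the assay's own handling, because rinsing and replating may affect recovery.
2. Express the phospho/total ratios as (washed − maintained)/(parental − maintained), where maintained cells stay on lapatinib. This places recovery between inhibited and untreated references. Do not rely on ERK or AKT, which other receptors can activate.
3. At the earliest recovery, titrate navitoclax with and without lapatinib. Include parental, maintained and freshly washed cells, and report change from starting counts to expose differences in control growth.
4. Retest lapatinib tolerance, because waiting can erase it. Losing both tolerance and navitoclax sensitivity is inconclusive.
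5. Claim activity "without HER2 inhibition" only when the blots support it. Otherwise, give the time since washing and state that suppression may remain.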